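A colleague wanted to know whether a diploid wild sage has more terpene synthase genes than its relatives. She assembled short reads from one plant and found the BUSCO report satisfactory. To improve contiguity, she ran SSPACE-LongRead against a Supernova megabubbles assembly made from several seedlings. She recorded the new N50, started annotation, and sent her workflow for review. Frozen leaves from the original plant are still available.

A gene count taken from these scaffolds could report alleles as a terpene synthase expansion. The satisfactory BUSCO report describes only the starting contigs. Her guide holds both haplotypes of phased regions, and scaffolding can carry both into the result, so she should expect many or most complete BUSCOs to be falsely duplicated. Mixing seedlings probably adds to this, although its separate effect is uncertain.

She should run BUSCO on the guide and scaffolds to locate any increase, and replace the guide. That means making linked reads from the frozen plant, exporting with pseudohap2, and keeping one pseudo-haplotype. Simply re-exporting the seedling pool is not known to work.

The replacement also needs checking for duplicated BUSCOs, stretches at half depth, and length beyond that plant's k-mer estimate. If these point to residual alleles, she should run Purge Haplotigs and reassess before scaffolding. Plants have real duplications too, so copies supported by read depth should stay. Before comparing species, she should run BUSCO on the new annotation with one isoform per locus.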